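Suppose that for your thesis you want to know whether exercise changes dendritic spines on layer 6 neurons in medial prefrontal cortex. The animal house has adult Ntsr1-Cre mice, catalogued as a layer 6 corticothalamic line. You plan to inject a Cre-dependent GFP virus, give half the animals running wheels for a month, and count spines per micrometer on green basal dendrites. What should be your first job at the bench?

Green fluorescence tells you that a cell has Cre, and the layer that has Cre can change from one cortical area to another. In motor cortex, this line gives you layer 6 alone. In medial prefrontal cortex, it depends on which lab you ask. With founder GN220, the picture has been a modest number of layer 5a cells, heavy innervation of the nucleus accumbens, and nothing in layer 6. With a line listed as GN209, it has been mostly layer 6 corticothalamic cells and a scattering in layer 5. If the gene marks a different cell class in higher-order cortex, that would account for the layer 5a labeling. For you, the danger is months spent counting spines on the wrong neurons.

So find out which founder you have. I wouldn't bet a thesis on that being what separates the two outcomes, so run a pilot whatever the answer.

Take two or three mice and spread a Cre-dependent reporter across the deep prefrontal layers. Inject motor cortex too, since ordinary labeling there makes a bad virus or a faulty line unlikely. Stain the GFP with an antibody, or you will overlook fine axons and some cell bodies.

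Now for the step that matters most: make the layers visible. Calbindin shows you layer 2/3, Ctip2 shows 5b and 6, and FoxP2 shows 6. The gap between calbindin and Ctip2 is 5a. Count the green cells within layer 6 and above it, then photograph both accumbens and mediodorsal thalamus. If you have fewer than roughly a hundred cells, inject again before declaring any projection missing.

If you see mostly layer 6 cells and thalamic axons, bring out the wheels and sample dendrites from cells in the FoxP2 band. If you see mostly layer 5 cells and accumbens axons, move the project to FoxP2-Cre, beginning with this same pilot.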